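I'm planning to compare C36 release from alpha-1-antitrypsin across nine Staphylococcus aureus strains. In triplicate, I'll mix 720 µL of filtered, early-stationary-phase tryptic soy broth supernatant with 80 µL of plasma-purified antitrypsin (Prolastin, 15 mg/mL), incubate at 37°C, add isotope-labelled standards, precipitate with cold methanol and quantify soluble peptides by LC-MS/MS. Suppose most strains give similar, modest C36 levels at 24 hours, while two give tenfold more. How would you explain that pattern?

Let's start with what the mass spectrometer counts: soluble C36, whoever made it and whenever. If none of our strains cleaved antitrypsin, would we see zero? Probably not. Plasma-derived antitrypsin can contain already cleaved molecules and C-terminal peptides, which stay associated with the protein through purification and can be freed by methanol. We have 1.5 mg/mL antitrypsin, roughly 29 µM, so just 0.1% recovered as C36 would give about 30 nM. Every tube receives the same dose, which would produce exactly this similar, modest level. Independent strains, with their variable protease output, are less likely to agree so closely.

Could we also be missing cleavage? C36 requires a cut after Met358, whereas staphylococcal proteases can cut elsewhere in the reactive loop, giving longer fragments, and may degrade the products. Low C36 therefore need not mean intact antitrypsin. Isotope standards correct for ion suppression, making that an unlikely source of a tenfold difference, but cannot correct for degradation before their addition.

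I would read the shared level as Prolastin background, with only the two high strains showing clear net C36 production, probably through greater secreted protease activity. We should not call the other seven weak producers yet. Let's run the same Prolastin lot in sterile broth at zero and 24 hours, alongside time-zero mixtures and supernatants alone. If the seven match the broth control, they have no detectable net release, and the true contrast exceeds tenfold. Heated supernatants, protease inhibitors and measurement of the longer fragments would then test the explanation for the two.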